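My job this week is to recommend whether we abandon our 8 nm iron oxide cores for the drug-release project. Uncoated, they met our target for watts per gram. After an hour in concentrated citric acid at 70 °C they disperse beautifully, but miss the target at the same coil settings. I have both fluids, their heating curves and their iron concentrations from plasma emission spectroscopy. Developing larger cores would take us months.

I cannot judge the cores yet. The acid may have left about half the iron as complexes and tiny fragments that are assayed but hardly heat.

I will freeze an aliquot of each fluid, measure moment to 5 T, subtract the diamagnetic background and extrapolate the high-field line to zero field. That intercept, divided by about 50 A·m²/kg if the cores remain 7–8 nm, gives magnetic oxide mass. I will recalculate watts per gram on that basis, keeping total iron as a cross-check. If the gap closes, the coating step is what needs changing.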